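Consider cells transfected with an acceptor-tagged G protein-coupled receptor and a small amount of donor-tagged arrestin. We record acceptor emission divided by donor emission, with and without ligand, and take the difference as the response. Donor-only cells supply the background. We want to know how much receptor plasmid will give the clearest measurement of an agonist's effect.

In a simplified model, let R be receptor abundance and f the fraction active. Ignoring receptor depletion, net BRET follows the share of arrestin bound:

B = Bmax × fR/(K + fR),

where K is the active receptor abundance giving half-maximal binding. Let f be f₀ at rest and f₁ in saturating agonist. Then

ΔBRET = Bmax × [f₁R/(K + f₁R) − f₀R/(K + f₀R)].

If f₀ is zero, adding receptor always helps, which justifies the usual excess. With constitutive activity, both terms approach one as R grows, and the response vanishes. An inverse agonist lowers f, so it can still reduce BRET. At smaller R, resting arrestin is mostly free: the agonist response returns and the inverse agonist response dwindles. With too little receptor, both disappear.

The constants are unknown, so locate the peak experimentally. At fixed arrestin and total DNA, vary receptor-to-arrestin plasmid ratios from 10:1 to 1:100. Measure vehicle, saturating agonist and inverse agonist at each, and select the largest reproducible positive ΔBRET. Direct support is limited to tagged P2Y1 in one cell line, so repeat this for each system.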